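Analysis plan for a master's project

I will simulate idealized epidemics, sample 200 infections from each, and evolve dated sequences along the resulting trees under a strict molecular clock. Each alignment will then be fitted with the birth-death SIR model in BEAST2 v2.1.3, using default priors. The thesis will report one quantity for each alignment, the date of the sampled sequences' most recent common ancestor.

The standard BEAST2 fit is adequate for this project. Its weakness on idealized simulations concerns host population size N, which comes out around fivefold too large, and transmission rate β, which is usually around tenfold too small, even in converged runs. Not every lab finds the same, so a project reporting those parameters should test its configuration against known simulated values. It would by default obtain them through approximate Bayesian computation with a tree-shape kernel, leaving removal and sampling rates to BEAST2.

My only outcome, however, is the root date. This follows from tree height, which BEAST2 recovers under these simulated, strict-clock conditions. A much slower analysis aimed at N and β would add nothing that the thesis needs.

I will enter the tip dates, select a strict clock and run replicate chains. After discarding burn-in and confirming convergence, I will subtract each sampled tree height from the latest sampling date. The median root date and its 95% credible interval will go into the thesis beside the true date, straight from BEAST2.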